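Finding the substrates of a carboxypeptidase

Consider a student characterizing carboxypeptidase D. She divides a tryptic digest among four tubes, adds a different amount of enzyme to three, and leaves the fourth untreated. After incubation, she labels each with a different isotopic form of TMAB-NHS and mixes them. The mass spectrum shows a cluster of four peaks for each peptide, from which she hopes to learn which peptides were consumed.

Each peak records what survived both the enzyme and the labeling reaction. Reagent impurities, which can vary among tags, may iodinate tyrosine and histidine and cyanylate cysteine, so unequal peaks need not indicate digestion. Include these side products in the search (+125.897 or +251.793 Da for iodination, +24.995 Da for cyanylation). Then, by default, quantify only sequences free of all three residues. Discarding just the modified species fails because the unmodified peak is the distorted one. Expect to sacrifice about half the library, and describe preferences for these residues as untested.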